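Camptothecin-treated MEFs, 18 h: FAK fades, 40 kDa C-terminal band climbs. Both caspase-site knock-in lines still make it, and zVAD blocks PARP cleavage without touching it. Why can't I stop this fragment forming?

Most likely it isn't a fragment. My first bet is FRNK, FAK's C-terminal region expressed from an internal Ptk2 promoter. It runs at about 40 kDa and DNA damage can induce it in mouse fibroblasts. Neither zVAD nor your site mutations would prevent its synthesis, and full-length FAK can fall independently, mimicking cleavage.

- Test for FRNK first, by RT-qPCR for its unique 5' noncoding exon, a FAK-only region and a shared region. Expect induction, no increase and an increase, respectively. To confirm, target the unique sequence with siRNA or delete it, which should remove the band while sparing FAK.

- Calpain is the main alternative. It cuts FAK between the kinase and focal adhesion targeting domains, at a site distinct from the caspase sites. Add calpeptin at 10 to 25 µM or PD150606 at about 50 µM an hour before camptothecin. Blot for spectrin's 145 kDa calpain product to check that inhibition worked, and confirm any protection with Capns1 knockdown.

- Cleavage after lysis is possible in extracts of dying cells. Lyse a parallel dish, including floaters, directly in hot SDS buffer. If the band disappears, keep using that method.

If FRNK RNA doesn't rise, run the hot lysis and calpain inhibitor samples together at 0, 6, 12 and 18 hours, and probe with both N-terminal and C-terminal antibodies. A matching N-terminal piece around 80 to 90 kDa supports cleavage, although its absence doesn't exclude it.

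The more decisive test is to treat FAK-null MEFs whose upstream disruption spares FRNK, since a band appearing there can't be cut from FAK. Alternatively, express C-terminally tagged FAK cDNA, which lacks the FRNK promoter. A tagged fragment appearing after camptothecin, shifted by the tag's size, indicates proteolysis. If only the endogenous band rises, that favours FRNK. Cycloheximide at 5 µg/mL should suppress FRNK, but I wouldn't rely on it alone, because it can also block the death response.

If it is FRNK, FAK's loss needs its own explanation, possibly lysosomal degradation. Try E64d, remembering that it also inhibits calpains.

If nothing fits, check that siRNA against the shared 3' region removes the band, to exclude cross-reactivity. If it does, immunoprecipitate the band and map its N-terminus by mass spectrometry before making another knock-in.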